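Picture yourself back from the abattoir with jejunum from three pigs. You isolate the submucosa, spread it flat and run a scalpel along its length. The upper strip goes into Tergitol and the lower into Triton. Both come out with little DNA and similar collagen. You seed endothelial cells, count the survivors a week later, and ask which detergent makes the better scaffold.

Your scalpel may already have chosen the winner. That sheet has a smooth region next to a wrinkled one, and endothelium can fare better on the smooth by some forty percentage points. That can overturn a detergent's advantage, and your DNA and collagen assays will not warn you.

So separate the regions first, and randomize both detergents within each. Subtract smooth from smooth and wrinkled from wrinkled, pig by pig. Because that rough figure rests on limited evidence, also compare your two regions under a single detergent.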